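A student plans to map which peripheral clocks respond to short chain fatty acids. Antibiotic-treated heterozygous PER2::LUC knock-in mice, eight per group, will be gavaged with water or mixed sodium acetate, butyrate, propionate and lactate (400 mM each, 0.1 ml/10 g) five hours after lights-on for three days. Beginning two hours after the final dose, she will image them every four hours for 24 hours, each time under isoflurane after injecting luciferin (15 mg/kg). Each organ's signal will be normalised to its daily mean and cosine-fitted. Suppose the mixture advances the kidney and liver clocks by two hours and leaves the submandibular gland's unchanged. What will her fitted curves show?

I'll start with what this imaging needs in the ordinary PER2::LUC mice it was designed for. Each organ must be identifiable from outside, luciferin must reach it reproducibly, and light losses must stay fairly constant through the day. Do antibiotic-treated mice still meet those conditions? Their enlarged caeca could displace or partly shade abdominal organs, but the kidneys remain accessible from the back, and the liver and gland from the front. Steady dimming divides out on normalisation to the daily mean. To hide a two-hour shift, the shading would have to vary strongly with time and differently between groups that received the same antibiotics, which I think unlikely.

Next I wonder whether a single reporter could misrepresent the clock. This one is a PER2 fusion expressed from the native locus, so it follows a core clock protein, and one copy is sufficient. Any fixed reporting delay is shared by both groups. The last gavage might briefly alter PER2 or light production at the first imaging session, two hours later. But with six or seven points, one reading would have to be displaced by roughly the rhythm's whole amplitude or more to create or cancel a two-hour shift. A modest transient would only nudge the fit.

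Four-hour sampling might also seem too coarse, but a cosine fit uses the rising and falling values to place the peak between samples. Two hours is 30 degrees of phase, which changes readings on the slopes by about half the amplitude. That should be detectable with eight mice per group.

I expect her fitted kidney and liver curves to peak about two hours earlier with the mixture than with water, while the two submandibular curves overlap within experimental scatter. All will oscillate around the same normalised mean, with their timing preserved, so she should recover the organ-specific pattern.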